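Labelling a working part of a cell can change how that part behaves, with no sign of illness. In yeast, one mutation enlarges the aggregates of a prion protein, but adding a tagged fragment to trace them removes the difference. The observation is reproducible, yet it describes only yeast containing the tracer.

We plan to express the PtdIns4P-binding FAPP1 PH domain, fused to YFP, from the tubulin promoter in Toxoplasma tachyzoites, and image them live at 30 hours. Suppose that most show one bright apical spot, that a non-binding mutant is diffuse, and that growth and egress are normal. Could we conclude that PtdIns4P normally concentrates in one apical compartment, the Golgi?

Match the parts:

- The added label, there a fragment, is here a plentiful, tight-binding domain.
- The working target, there an aggregate, is here a trafficking lipid.
- The missing comparison, in both, is the structure viewed without that label.

The conclusion wouldn't follow. Whereas the yeast tracer erases a feature, this probe can build one. Its spot is usually a cluster of undersized vesicles bearing dense granule cargo, probably stalled by a shortage of free PtdIns4P. Growth and egress survive this, and the mutant would be diffuse whether the spot were native or induced.

View the compartment independently by staining the cargo protein GRA3 in probe-expressing, mutant and probe-free parasites. Keep imaging FAPP1 itself live, since fixation disperses it. If clustered cargo is common only with the binding probe, report the spot as induced. Then remap with weakly binding GOLPH3, at expression levels that leave GRA3 dispersed as in the controls.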